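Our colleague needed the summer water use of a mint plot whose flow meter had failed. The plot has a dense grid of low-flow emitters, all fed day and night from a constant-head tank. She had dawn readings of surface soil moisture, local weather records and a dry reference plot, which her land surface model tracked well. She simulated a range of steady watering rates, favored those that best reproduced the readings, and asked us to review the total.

Her approach suits this plot. Steady simulated watering causes trouble when the real water comes in bursts. Bursts can keep modeled soil wetter on average than an equal volume trickled on, probably because less evaporates, so the fit adds water to close the gap. Since 0.01 cm³/cm³ can be worth 20% or more of the estimate, a plot watered each morning could come out about half too high while correlating beautifully with the truth.

These emitters, however, run day and night under constant head. The schedule she simulated is the one the mint received, so there is no timing gap to close and no reason to refit with pulses.

She should keep the steady rates and finish as usual, summing the irrigation over the summer and reporting its uncertainty. Experience with such estimates varies among labs, and sensitivities for water added as rain need recomputing for emitters. As a routine check, she can simulate a known steady supply, add sensor noise and confirm that her fit recovers the seasonal total.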